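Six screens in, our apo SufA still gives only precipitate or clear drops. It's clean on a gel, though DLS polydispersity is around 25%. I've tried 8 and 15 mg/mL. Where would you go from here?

I would pause screening and work on the sample, since 25% polydispersity suggests a mixture of species. With apo SufA, my first suspect is oxidation of the conserved cysteines, followed by a mixture of dimers and tetramers or mild aggregation, and then the flexible C-terminal tail and any tag.

Run a gel with and without reductant, blocking the nonreduced sample with iodoacetamide first. Extra bands that vanish on reduction point to disulfides. In that case, treat with 10 mM DTT for an hour, adding 2 mM EDTA to remove stray metal. Either way, gel filter into 20 mM HEPES pH 7.5, 150 mM NaCl and 1 mM TCEP, and keep only the center of the main peak. A peak that shifts with loading concentration suggests exchanging oligomers, while material in the void indicates aggregate. For either, compare pH 6 to 8.5 and 50 to 500 mM salt by DLS and thermal shift. Aim for polydispersity below 20%, ideally 15%, and spin samples first, because a little dust distorts the reading.

Then repeat just two screens, such as JCSG+ and PACT, with fresh protein, the tag cleaved, at 4 and 20 °C and with 1:2, 1:1 and 2:1 drop ratios. Let your old plates set the concentration: if most drops stayed clear at 15 mg/mL, try 25 to 30, and if most precipitated at 8, try 4 or 5. Where similar conditions switch from clear to precipitate, make a finer grid between them. Check granular precipitates under crossed polarizers too, as any microcrystals can be crushed and seeded into fresh screens.

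If well-behaved protein still gives nothing, try in situ proteolysis with about 1:1000 chymotrypsin by weight, or trim the tail, bearing in mind that this may remove cluster ligands you want to see. Changing those cysteines to serine preserves the tail. E. coli apo SufA has been crystallized, so its published condition also deserves a tray.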